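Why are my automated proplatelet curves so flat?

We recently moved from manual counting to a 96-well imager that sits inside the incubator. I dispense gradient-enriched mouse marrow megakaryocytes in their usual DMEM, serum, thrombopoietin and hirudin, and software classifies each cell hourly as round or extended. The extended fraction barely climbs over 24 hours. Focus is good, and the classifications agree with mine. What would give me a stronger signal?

Each rise in your curve comes from a mature cell starting to make proplatelets, something it rarely does outside G1. It reached maturity through successive rounds of endomitosis, and the serum in your wells encourages further rounds. The imager is probably reporting that faithfully. Removing serum right after enrichment gets more cells extending, seemingly by arresting them in G1.

Set up the next plate like this:

1. Keep the initial three to four days in DMEM with serum at 10%, thrombopoietin at 50 ng/mL and hirudin at 100 U/mL. The cells still need that period of cycling.
2. Separate them on albumin, then give them a gentle serum-free wash.
3. Without delay, suspend them in warm DMEM containing no serum and dispense. This is what should lift the curve. Although marrow cells normally require hirudin, the increase does not depend on it.
4. Fill neighboring wells with the same cells in complete medium, matching thrombopoietin. Use leftover serum-free wells to vary hirudin and thrombopoietin separately.
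5. Scan hourly for a day and plot 100 × extended megakaryocytes / (extended + round megakaryocytes).
6. Export both counts and measure viability. If round cells disappear, the curve rises without any real gain.
7. Verify that the software's extended objects are beaded and rich in tubulin.
8. Repeat until you have at least three independent preparations. The evidence rests on one lab, and reports from others are inconsistent, so let your own plates decide.

For a biological check, fix extra wells to look for increased cyclin D1 at three hours and more frequent clustering of pericentrin-positive centrosomes at four. Don't be alarmed if Ki67 goes up.

If your application requires serum, test 50 nM palbociclib, a CDK4/6 inhibitor, against vehicle. Adding it to starved cells has no established advantage. Also keep serum wells when measuring tip shape or screening stimulants, because starvation changes the former and may obscure the latter.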